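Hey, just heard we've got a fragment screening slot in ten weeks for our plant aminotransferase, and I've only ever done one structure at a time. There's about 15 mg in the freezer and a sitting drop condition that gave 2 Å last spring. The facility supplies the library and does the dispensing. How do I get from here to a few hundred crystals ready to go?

Start by reproducing last spring's crystals this week in the facility's preferred plates. At 10 mg/mL and 200 nL per drop, 1,000 drops use only 2 mg, plus dead volume.

Spend weeks one to four optimising precipitant, pH and seed dilution until most drops give single crystals of 50 microns or more. Keep the protein saturated with PLP, around 0.1 to 0.5 mM in excess, since empty sites can leave loops mobile and give false signals when crystals are compared.

In weeks five and six, ask for test beamtime. Try 5, 10 and 20% DMSO for one and three hours, check whether you need cryoprotectant, and confirm that PLP stays bound and packing leaves the active site open.

Around week eight, set up 50% more drops than you need, allowing for 40 DMSO controls. Freeze plenty of seed aliquots early so every plate starts alike.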